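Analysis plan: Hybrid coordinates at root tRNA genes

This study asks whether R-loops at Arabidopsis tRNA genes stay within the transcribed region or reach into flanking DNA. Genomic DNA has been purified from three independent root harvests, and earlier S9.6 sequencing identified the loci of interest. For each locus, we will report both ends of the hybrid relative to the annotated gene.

Ends will be defined as strand-specific read-start pileups in S9.6 libraries from DNA treated, before sonication, with mung bean nuclease (5 U, 100 µl, overnight, 37 °C). That treatment degrades the displaced strand and opens the junctions with little loss of hybrid. Restriction fragments would carry flanking DNA and falsely suggest spreading beyond these short genes. S1 will not be accepted as a replacement, since shifted ends and poorer map fidelity could misclassify loci. Single-base accuracy is only lightly supported, so we will sequence a known synthetic junction before interpreting small overhangs.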